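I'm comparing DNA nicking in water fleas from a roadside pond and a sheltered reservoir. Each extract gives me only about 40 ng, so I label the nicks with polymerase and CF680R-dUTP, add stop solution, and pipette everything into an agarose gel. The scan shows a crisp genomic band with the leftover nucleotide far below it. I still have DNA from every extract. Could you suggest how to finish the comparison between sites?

A ratio taken from that scan would understate any difference between the sites, and each band would overstate incorporation. CF680R-dUTP contains fluorescent impurities that end up at the same position as genomic DNA, so crispness proves little. Treat your current intensities as upper bounds.

Label fresh aliquots, then clean each stopped reaction on a P30 gel-filtration spin column before it reaches the gel. Process full-dye controls without polymerase and without DNA identically, purifying again if they still glow. Compare the sites using control-subtracted fluorescence per microgram of DNA measured after the column.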